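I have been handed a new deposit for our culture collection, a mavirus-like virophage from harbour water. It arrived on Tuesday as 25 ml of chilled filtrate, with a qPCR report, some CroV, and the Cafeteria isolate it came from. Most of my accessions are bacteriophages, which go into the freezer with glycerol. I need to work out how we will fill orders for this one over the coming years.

My phage routine is a poor bet, since these particles reportedly stop being infectious once frozen. I know of no cryoprotectant comparisons, so I can try glycerol on a spare portion, but cannot depend on it. Could I induce the depositor's isolate for each order? That might send each customer a different mixture.

What I need is a freezable cell clone with this virophage in its genome. I will start within two weeks of the harvest date, using a Cafeteria strain with no inducible virophages. Two passes at 0.22 µm should remove CroV. Then I will try several doses, subculture every second day for a week, and run polymerase B qPCR on washed cells. A culture at 0.1–0.3 copies per genome goes into plates at 0.3 cells per well, and I will cryopreserve the carriers alongside the parent strain.

To fill orders, I will thaw, induce with CroV, filter twice, and amplify once in the parent (virophage multiplicity at most 0.01, CroV 0.1). That means renewing refrigerated CroV every few months.

Before listing the accession, I will recover and sequence it. Survival over years is undocumented, so I will schedule retests.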